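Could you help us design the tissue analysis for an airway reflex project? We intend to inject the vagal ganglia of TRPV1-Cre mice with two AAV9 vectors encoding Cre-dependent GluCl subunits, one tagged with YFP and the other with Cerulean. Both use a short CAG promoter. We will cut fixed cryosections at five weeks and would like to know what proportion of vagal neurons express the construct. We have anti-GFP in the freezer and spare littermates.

Test that antibody before committing your tissue to it. After intrathecal delivery to Nav1.8-Cre mice, these constructs stain weakly in dorsal root ganglion sections, making neurons hard to classify even though the channels function. Whether that carries over to your ganglion, route and Cre line is not established, so prepare for it as follows.

1. Include injected Cre-positive, injected Cre-negative and uninjected mice. Keep adjacent sections RNase-free whenever you cut.
2. Immunostain a few injected Cre-positive and uninjected sections together. Use identical imaging settings and plot intensity for every neuron.
3. Make your main decision from that plot. Use antibodies if there is a distinct positive population, the other cells resemble uninjected tissue, and the count barely shifts with the threshold. You may still miss very faint cells. Poor separation means moving to RNAscope, although it does not tell you why staining failed.
4. For RNAscope, treat the reserved sections with hydrogen peroxide and protease. Hybridise the eGFP probe, Cat. No. 400281, for 2 hours at 40°C. It recognises both YFP and Cerulean transcripts. Amplify, then develop with TSA Vivid 520 or Fast Red.
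5. Run a negative-control probe on matching sections. Calculate the mean and standard deviation of their neuronal intensities, and accept cells above the mean plus two standard deviations.
6. Measure leak by scoring the injected Cre-negative mice with your chosen method. In dorsal root ganglia, expect RNAscope signal in fewer than a tenth of neurons, but obtain your own vagal figure.
7. Divide positive neurons by all neurons scored in each mouse. Describe an RNAscope result as the percentage containing tag mRNA, since either subunit gives signal and a functional channel requires both.

RNAscope provides countable signal in dorsal root ganglia, but has not been shown to beat antibodies for accuracy. Use your anti-GFP if it passes the comparison, and use the probe if it fails.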